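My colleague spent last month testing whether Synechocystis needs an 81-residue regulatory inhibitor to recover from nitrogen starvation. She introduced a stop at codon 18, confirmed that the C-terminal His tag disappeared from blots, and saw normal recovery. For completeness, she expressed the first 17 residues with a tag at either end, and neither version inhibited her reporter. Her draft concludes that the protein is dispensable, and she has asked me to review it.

The conclusion is premature because neither fusion is the mutant's product. Even six histidines lengthen this peptide by about a third, and a tag at either end could disable it. The bare peptide, invisible on her blot, might be fully active. Precedent is slim, but her controls cannot exclude this.

The essential addition is a strain that makes no peptide. She should map downstream in-frame starts and remove them along with the first, changing the transcript as little as possible. She should then run the reporter with that null, wild type, the exact untagged stop allele and an empty control in one experiment.

With normalized signals, (null − mutant)/(null − wild type) gives the activity retained. A result close to zero supports lost inhibition. A result close to or above one indicates retention. Each fusion counts as evidence only if it agrees with a matching untagged construct.

She should also repeat starvation and recovery with the null. Normal recovery would justify "dispensable under these conditions," whereas a defect should prompt a rescue test with the untagged fragment. For now, her draft should leave the requirement open.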